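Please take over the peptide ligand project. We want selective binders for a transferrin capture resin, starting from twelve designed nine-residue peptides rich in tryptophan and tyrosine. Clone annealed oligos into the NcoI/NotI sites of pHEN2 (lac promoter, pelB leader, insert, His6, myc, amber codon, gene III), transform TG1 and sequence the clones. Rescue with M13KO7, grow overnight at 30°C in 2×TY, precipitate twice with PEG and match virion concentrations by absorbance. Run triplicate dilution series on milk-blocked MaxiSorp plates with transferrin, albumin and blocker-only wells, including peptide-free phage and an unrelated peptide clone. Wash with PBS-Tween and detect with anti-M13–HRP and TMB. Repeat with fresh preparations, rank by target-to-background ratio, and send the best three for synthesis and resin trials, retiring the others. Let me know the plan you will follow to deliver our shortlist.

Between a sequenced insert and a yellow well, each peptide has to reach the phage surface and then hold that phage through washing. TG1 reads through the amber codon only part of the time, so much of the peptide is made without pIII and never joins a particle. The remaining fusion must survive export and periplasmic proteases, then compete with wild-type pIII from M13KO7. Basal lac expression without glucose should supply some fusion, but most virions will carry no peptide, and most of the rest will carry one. That is normal for a phagemid, and concentrated stocks still supply many displaying particles. But what exactly do they present? Each aromatic nine-residue peptide comes attached to about 25 residues of tags and spacer, none of which will be on the resin.

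Principles only suggest that this could alter binding. What happens has been observed experimentally: a selective aromatic peptide can stick to milk-blocked wells on the long linker, yet bind cleanly on a minimal one. The evidence is narrow and the mechanism unknown, but our ratio could discard a good ligand for its linker.

I will therefore shorten the vector first. Inverse PCR will remove His6, myc and the amber codon, leaving pelB, the insert, the three alanines encoded at NotI, and gene III. Anti-M13 detection needs no tag. I will then clone all twelve peptides, sequence the junctions and prepare both control phage in the same vector. After rescue and matching of virions, I will run the triplicate dilution series on transferrin, albumin and milk, repeat with fresh preparations, and send the best three for synthesis.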